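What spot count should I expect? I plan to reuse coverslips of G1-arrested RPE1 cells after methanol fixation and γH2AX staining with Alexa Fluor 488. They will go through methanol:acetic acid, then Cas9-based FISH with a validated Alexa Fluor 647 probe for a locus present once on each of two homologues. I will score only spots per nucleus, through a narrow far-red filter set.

**Best answer:** Replicated loci often confuse spot counts, but your G1 arrest takes care of that.

What catches my eye is an old label passing through a harsh bath. Firmly lodged signals can outlast treatments that look certain to erase them. Indeed, this fixative largely prevents histone staining when used beforehand, but staining already finished on methanol-fixed cells can persist without crosslinking, at similar focus counts and sometimes lower contrast. Experience varies between labs, so check that if you ever want to measure those foci.

To alter your answer, though, leftover foci would have to appear in the channel you score. Alexa Fluor 488 won't show through a far-red set, whether all of it survives or none does. Run the protocol as written and expect two spots in most nuclei, allowing for the probe's usual misses.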